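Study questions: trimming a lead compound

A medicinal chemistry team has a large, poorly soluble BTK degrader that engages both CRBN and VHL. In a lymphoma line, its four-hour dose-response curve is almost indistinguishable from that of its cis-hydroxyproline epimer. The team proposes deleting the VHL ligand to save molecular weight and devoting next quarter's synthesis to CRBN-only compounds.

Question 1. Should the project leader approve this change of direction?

Postpone the decision until VHL's contribution is measured. The epimer might reach higher intracellular levels and compensate through CRBN, making a valuable arm look disposable.

Question 2. Which experiment should guide the redesign?

Give the intact lead to matched wild-type and VHL-knockout cells. Slower or less potent degradation in the knockout argues for keeping the arm. If neither changes, trimming is reasonable for those cells.

Question 3. How could unequal exposure be detected?

Determine IC50(live)/IC50(lysed) for CRBN tracer displacement. A smaller ratio for the epimer, with equal lysed values, suggests greater availability.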